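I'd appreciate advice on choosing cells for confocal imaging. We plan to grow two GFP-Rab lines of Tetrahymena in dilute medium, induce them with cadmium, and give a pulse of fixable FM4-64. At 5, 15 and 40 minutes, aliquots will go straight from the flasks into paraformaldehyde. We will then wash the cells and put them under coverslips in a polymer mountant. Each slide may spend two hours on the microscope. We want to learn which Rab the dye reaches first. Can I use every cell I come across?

The usual approach is to image every intact cell along a set route, and its weakness is that it also accepts anything the preparation has created. That matters when live Tetrahymena are immobilized in polymer under a coverslip. They can develop apparent multivesicular phagosomes that take up FM4-64, pass for endosomes and distort overlap measurements.

Your aliquots go from the flask into fixative, though. The cells are dead before they meet the mountant, so they cannot form such compartments on the slide, however long the session lasts. Ordinary sampling is right for your experiment, and I would proceed as follows.

1. Keep induction, labeling, fixation and washing the same for both lines. Avoid detergent, which can extract the membrane dye.

2. Prepare GFP-only, dye-only and nonfluorescent cells to check bleed-through and background. Choose settings that avoid saturation, and hold them constant.

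3. Move through each slide on a predetermined grid, collecting a z-stack of every intact cell that lies fully in the field. Keep cells with normal food vacuoles or posterior clumps of endosomes, since both belong to the cell's ordinary anatomy.

4. Outline each cell's interior, subtract background, and define GFP-positive regions with one thresholding rule.

5. For each cell, divide the dye intensity within those regions by the total internal dye intensity. This gives the share of dye overlapping the Rab.

6. Repeat with independent cultures, and plot each culture's mean against the time from labeling to fixation. An earlier rise for one Rab supports earlier arrival of dye in its compartment, within the resolution of your three time points.

You have no need to cut the sessions short or to screen cells by their dye pattern. Go ahead and measure every intact cell on your grid.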